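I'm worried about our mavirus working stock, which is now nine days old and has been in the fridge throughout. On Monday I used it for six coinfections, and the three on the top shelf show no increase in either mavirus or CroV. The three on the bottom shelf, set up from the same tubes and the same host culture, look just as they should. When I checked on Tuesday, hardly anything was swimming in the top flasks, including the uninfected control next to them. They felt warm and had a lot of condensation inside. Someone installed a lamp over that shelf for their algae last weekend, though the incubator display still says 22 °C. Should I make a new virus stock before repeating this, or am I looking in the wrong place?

You're looking in the wrong place, and I wouldn't make a new stock. The same tubes worked on the bottom shelf, and the uninfected control on top suffered too. The lamp almost certainly overheated those flasks, leaving no healthy host for CroV and therefore no factories for mavirus. Nine days in the fridge is no cause for concern given that result.

The display only reports the temperature at its sensor, so a flask under a lamp can be several degrees warmer while it still reads 22 °C. To confirm, put a thermometer or logger in a flask of water on each shelf, exactly where your cultures stood, and leave them through a full lighting cycle. A minimum and maximum reading is useful because the lamp may be on a timer. If the top turns out to be no warmer, the light itself is the next suspect. Compare a foil-wrapped and an unwrapped flask of uninfected host there overnight, and better survival under foil at a similar temperature would point to light.

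You can repeat the experiment as soon as the host is ready. Use the same virus stocks and a healthy, exponentially growing culture that has never been on the top shelf. Put everything on the bottom, including uninfected and CroV-only controls, take a time zero sample, and check that the uninfected cells are swimming the next morning. If space is tight, run two batches with their own controls or borrow another incubator. Foil alone won't protect flasks from a hot shelf.

The three bottom flasks remain usable, provided that shelf measures close to 22 °C. Record the top three as lost to an incubation fault rather than as negative infections, and check whether any of your maintenance cultures were up there. Do tell the lamp's owner, since their algae may be overheating as well. Moving the lamp or fitting a cooler LED should stop it happening again.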